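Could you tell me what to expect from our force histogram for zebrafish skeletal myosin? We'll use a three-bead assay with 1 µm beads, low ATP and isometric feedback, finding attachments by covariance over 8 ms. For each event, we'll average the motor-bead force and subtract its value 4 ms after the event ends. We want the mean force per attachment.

Notice that each zero will be taken wherever the software says an event has finished. Any measurement zeroed this way depends on the ending being real. If the end is called early, the reference still contains the signal, and subtracting it removes much of what you meant to measure.

Your endings come from covariance. In cardiac myosin recordings with feedback on, this can spike for less than about 5 ms without the motor letting go. The cause is unsettled, and I can't say whether your myosin does the same. If it does, every fragment but the last will have its baseline read under load. Expect a surplus of forces near zero, and a mean that makes the motor look weaker than it is.

Check by plotting motor-bead force beneath the covariance and seeing whether load carries through brief gaps. Rejoin the fragments before you filter events or calculate forces. Two candidates count as one when they are separated by less than 16 ms, which is two windows, and the force between them never returns to the level of nearby long unbound stretches. Next remove events shorter than 16 ms. Average from 2 ms after attachment to 2 ms before the final detachment, and subtract the baseline following that detachment, having confirmed that 4 ms is long enough for force to relax on your instrument.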